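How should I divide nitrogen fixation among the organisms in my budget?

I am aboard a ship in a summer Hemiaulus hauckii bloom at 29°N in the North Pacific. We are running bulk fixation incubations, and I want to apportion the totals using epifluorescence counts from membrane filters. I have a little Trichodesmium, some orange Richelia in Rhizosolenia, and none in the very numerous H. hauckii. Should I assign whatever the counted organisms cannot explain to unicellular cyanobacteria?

Crush some live H. hauckii on glass and recount its symbionts before you assign any remainder. Richelia in these blooms can fluoresce the same red as host chloroplasts and disappear on filters, even when practically every host carries it. Your budget could therefore credit unicells with the activity of a large, uncounted population. The orange trichomes in Rhizosolenia offer no reassurance, because they stay visible anyway.

Tow a net gently, mount fresh cells from many chains in seawater, and count them. Press the coverslip to spread their contents, then search under epifluorescence that passes red light. Accept any trichome with a terminal heterocyst. Record negatives only for dispersed cells, and set unreadable ones aside.

Multiply your filter estimate of hosts per litre by the fraction positive and by mean heterocysts per positive host. Enter that heterocyst concentration in your inventory, noting that it assumes the tow ratios apply at your bottle depths.

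Abundance does not establish activity, so you still need a separate rate measurement for this association before giving it a share of the fixation.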